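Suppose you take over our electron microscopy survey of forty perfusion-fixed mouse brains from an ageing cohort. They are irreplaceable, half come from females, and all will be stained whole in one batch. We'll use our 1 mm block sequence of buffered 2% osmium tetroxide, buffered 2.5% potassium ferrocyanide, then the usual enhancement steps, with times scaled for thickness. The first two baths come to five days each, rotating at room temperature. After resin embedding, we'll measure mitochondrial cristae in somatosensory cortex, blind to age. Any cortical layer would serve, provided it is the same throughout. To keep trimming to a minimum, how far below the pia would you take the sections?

If trimming were all that mattered, we'd take layer 1 or upper layer 2/3, perhaps 150 µm down. That would clear surface nicks, and reagent penetration would be no concern. A fixed layer also keeps the anatomy comparable across ages and sexes, while blinding handles observer bias.

But we need to consider what that tissue experiences. Scaling the times lets reagents reach the centre of the brain, yet the chemistry at the surface runs as fast as ever. Our superficial cortex will be saturated within hours, then spend almost five days in osmium at room temperature. Prolonged osmication can over-oxidise and extract proteins. We then move an osmium-loaded brain into ferrocyanide, so osmium diffusing outward meets reductant diffusing inward, exposing the outer tissue to a much longer reaction than a 1 mm block ever sees. We could get dark, well-penetrated tissue with extracted cytoplasm and damaged membranes, which is a direct threat to cristae measurements.

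Could a single batch make that cancel out? Only if old and young mitochondria suffer equally, which we can't assume, and lost detail stays lost in either case. Could we cut beneath the damage? Possibly, but the cortex is only a little over a millimetre thick, so all of it lies in the long-exposed outer shell. Any safe depth we named would be a guess, and we'd be staking all forty brains on it at once.

So we shouldn't fix a depth or start the batch yet. We'd first run a few expendable brains through the exact schedule and inspect cristae from pia to white matter against conventionally stained 1 mm blocks. We'd then take the shallowest layer that matches those blocks. If none does, we'd revise the staining on spares, starting with colder osmium and a buffer wash before ferrocyanide, before committing the cohort.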